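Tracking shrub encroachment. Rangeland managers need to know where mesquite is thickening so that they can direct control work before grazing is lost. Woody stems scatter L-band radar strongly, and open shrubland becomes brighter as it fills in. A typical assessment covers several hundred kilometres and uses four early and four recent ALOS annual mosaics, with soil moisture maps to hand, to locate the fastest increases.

Slow thickening is easily outweighed by brightness offsets between orbital paths. Correcting for soil moisture may leave these intact, probably partly because mosaics are adjusted before release. The remedy is to let the years expose one another. Compute annual percentage change for every early–recent pair, and separate path combinations by their acquisition gaps. In moving windows at least three paths wide, mark combinations with unusually high or low change, and reject areas marked in most windows. Weight each year by its accepted pairs when averaging its period. Distrust any remaining thickening that ends along a path edge.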